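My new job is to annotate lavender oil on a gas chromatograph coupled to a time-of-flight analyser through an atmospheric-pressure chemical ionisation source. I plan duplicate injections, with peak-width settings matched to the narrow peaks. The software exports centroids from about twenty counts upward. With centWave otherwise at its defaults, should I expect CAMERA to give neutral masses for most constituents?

I'd be inheriting an absolute threshold that nobody chose for these signals. When real cases of one kind share a shortcoming, a threshold removes them together, and what remains can look complete. In clone tracking by sequencing, a strict match requirement can wipe out one abundant clone, possibly because all its reads share a difference from the reference genome.

For me, the shared shortcoming would be faintness. The prefilter wants three scans at 100 or above, and my centroids go well below that. Minor constituents might keep their protonated ion but lose the fragments that CAMERA needs to pair with it. So I suspect I'd get masses mainly for the major components, and wrongly blame the source.

I know that on centroided TripleTOF LC-MS data the default can lose most adducts and fragments with little visible harm to protonated ions. For this instrument, that's untested. I'll run `prefilter = c(0, 0)` first, avoiding tight peak-shape grouping, then repeat with the default. Using dilute linalool and a few other standards, I'll list co-eluting ions from the raw spectra and keep the strictest setting that preserves them.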